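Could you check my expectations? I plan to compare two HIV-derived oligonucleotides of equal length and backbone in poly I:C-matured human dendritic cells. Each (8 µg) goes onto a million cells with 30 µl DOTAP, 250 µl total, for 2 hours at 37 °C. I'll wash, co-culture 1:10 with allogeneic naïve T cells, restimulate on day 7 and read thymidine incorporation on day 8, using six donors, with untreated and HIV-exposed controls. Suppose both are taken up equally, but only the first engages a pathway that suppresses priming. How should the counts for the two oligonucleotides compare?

Each oligonucleotide first enters a lipid complex. Assuming the usual 1 mg/ml stock, 30 µl of DOTAP supplies roughly 40 nmol of positive charge against about 25 nmol of nucleic acid phosphate. Equal mass, length and backbone should give similar complexes and similar amounts of spare lipid. Some material enters the cells, some stays on their surfaces, and the rest leaves in the wash.

At roughly 120 µg/ml, DOTAP could injure or activate dendritic cells during the two hours. However, both arms receive the same exposure and take up equal cargo, so this should shift their common baseline. To erase the comparison, it would have to leave the cells almost unable to prime, which is unlikely after a brief exposure and would be evident against the untreated control. It matters mainly when comparing either arm with untreated cells.

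The retained oligonucleotide is eventually degraded and, if it is DNA, could release unlabelled thymidine that competes with the tracer. Assuming 10,000 dendritic cells per well and 10% retention, that amounts to roughly 6 pmol, against perhaps 50 to 150 pmol of tracer. It is also present in both arms and has a week to be metabolised, so differences in base composition should contribute very little. The suppressive effect need not depend on the oligonucleotide surviving, because weaker early priming leaves fewer responsive T cells for restimulation.

The first oligonucleotide should therefore give lower day 8 counts than the second when compared within each donor, shifting in the same direction as the HIV control if that is suppressive. The second should lie near the untreated value, apart from any shared lipid effect. A DOTAP-only arm and a viability count after washing would quantify that offset, but the predicted ordering stands.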